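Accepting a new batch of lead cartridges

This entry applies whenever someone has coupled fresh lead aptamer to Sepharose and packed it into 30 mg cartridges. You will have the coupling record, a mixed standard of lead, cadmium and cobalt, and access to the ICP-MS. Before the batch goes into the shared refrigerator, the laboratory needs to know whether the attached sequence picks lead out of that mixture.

1. Condition and load in cold (4 °C) 5 mM MgCl₂, pH 6.0, without additives. Dilute buffers let DNA of any sequence retain divalent metals, and this medium suppresses that binding.
2. Wash with 5 mL of the same cold solution, because shorter washes discriminate less well.
3. Treat a poly-T cartridge identically, since recovery alone cannot demonstrate recognition.
4. Elute with room-temperature EDTA and measure each metal in all fractions. Expect roughly 80% lead recovery from the aptamer, 10% from poly-T, and little eluted cadmium or cobalt. If poly-T retains much more, wash longer or recheck the medium.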